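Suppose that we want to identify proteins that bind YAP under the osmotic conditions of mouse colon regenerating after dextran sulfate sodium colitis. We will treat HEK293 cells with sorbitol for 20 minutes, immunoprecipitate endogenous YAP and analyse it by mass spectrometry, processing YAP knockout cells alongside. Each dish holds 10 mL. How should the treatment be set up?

Nonspecific binding is the usual worry, but the knockout cells will expose it. The open choice is how strong a stimulus should represent the tissue. Different intensities can recruit opposing pathways, so a customary dose may produce a different state altogether.

Standard sorbitol doses, 0.2 M and above, raise inhibitory YAP phosphorylation. The regenerating colon gains only about 100 mOsm/kg, equivalent to 0.1 M, which can lower phosphorylation through the kinase OXSR1 and induce target genes. Borrowing the standard dose could therefore give us the partners of the wrong form of YAP.

Add 1.11 mL of 1 M sorbitol in medium per dish, and plain medium to controls. Because laboratories' results differ, first blot cells given 0, 0.05, 0.1, 0.2 and 0.4 M for 20 minutes at equal density. Proceed at 0.1 M if phospho-S127 falls relative to total YAP and companion dishes show increased CTGF and CYR61 transcripts.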